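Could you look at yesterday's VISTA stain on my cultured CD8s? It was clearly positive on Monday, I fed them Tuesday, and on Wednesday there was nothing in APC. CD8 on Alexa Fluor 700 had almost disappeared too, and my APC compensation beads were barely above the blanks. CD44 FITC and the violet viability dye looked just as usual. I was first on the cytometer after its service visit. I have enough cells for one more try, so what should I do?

My best bet is the cytometer's red laser, so don't stain your remaining cells yet. APC and Alexa Fluor 700 both depend on it, while your blue and violet signals were normal. Feeding the cells can't explain the dim beads.

1. Tell the core what you saw and run the instrument QC beads, comparing the red channels with a report from before the service. These need no antibody, so failure points straight to the instrument.
2. If the red signals are low, have the core check the laser delay, since a wrong value after servicing can wipe out every channel on that laser. They should also confirm that the laser is enabled and warmed up, and that the right filters are back in place. If those are fine, the engineer needs to check alignment and power.
3. If QC passes, run freshly stained APC and Alexa Fluor 700 compensation beads in both a new experiment and Wednesday's. Failure only in the old one means its settings are wrong. If both work, the fault may have been corrected by startup or QC. If neither works, try the same tubes on another cytometer before replacing reagents.
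4. Once the beads are bright, rerun Wednesday's sample if any remains, since its staining was probably fine. Then stain your last cells, setting aside a small portion for a VISTA FMO, and record fresh compensation.

If the repair has to wait, use another cytometer or keep the cells growing with IL-2. If they're mouse CD8s, keep them well fed at roughly 3 million/mL or more, since dilute cultures can lose surface VISTA within a day. If the time point matters, stain today, fix in 1 to 2% paraformaldehyde for 15 minutes, wash, and store cold and dark for a day or two, provided your violet dye is fixable.

On the repeat, look at CD8 first. If it and the APC beads are bright again but VISTA is still absent, the loss may be real, so check whether Tuesday's feed diluted the cells.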